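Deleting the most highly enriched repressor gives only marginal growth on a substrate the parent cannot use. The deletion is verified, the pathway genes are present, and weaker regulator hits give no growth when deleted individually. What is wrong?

Most likely the deletion worked but exposed a second bottleneck, possibly another repressor holding down a different part of the pathway. Even marginal growth can give strong enrichment when the rest of the pool cannot grow, and the weaker hits may only help once this repressor is gone.

Delete the best weaker hit in your deletion strain, favoring one that scores strongly on related substrates, but not a control carbon source, and sits beside genes for a complementary step. The pairing may not help, so compare the double with both singles and the parent on the target and related substrates.

Alternatively, the insertions did something your deletion does not, such as driving neighboring genes from the cassette promoter. Check the individual barcodes before building. Enrichment in one orientation points to that, while a single dominant barcode suggests a secondary mutation. In either case, isolate and sequence the winning mutant.

If the double is no better, suspect uptake, a slow first enzyme or a missing activation signal. Compare pathway transcripts in parent and deletion by RT-qPCR, on a permissive carbon source with the substrate added. If expression stays low, install a constitutive promoter. If it is high, overexpress the transporter and first enzyme separately.

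Alongside that, test a quarter and half of your substrate concentration, since better growth would indicate toxicity and favor gradual feeding. If only filtered medium from the pooled culture helps, the mutant was probably being cross-fed.

Failing those, passage three cultures of the deletion strain on the substrate and sequence the faster isolates. Marginal growth is an excellent starting point for selection, and the mutations often identify the limiting step.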